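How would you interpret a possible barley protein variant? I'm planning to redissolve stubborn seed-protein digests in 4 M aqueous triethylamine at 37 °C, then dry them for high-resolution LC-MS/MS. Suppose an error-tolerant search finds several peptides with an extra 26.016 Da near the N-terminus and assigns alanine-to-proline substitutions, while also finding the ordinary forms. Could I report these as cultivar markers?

People usually accept a substitution when the accurate mass and fragments agree, but that cannot exclude a chemical adduct of identical mass. At molar concentrations, triethylamine gives peptides exactly this increment, at the N-terminal end, because trace acetaldehyde condenses with them. New or distilled reagent does it too, and the product persists through drying and acidic chromatography.

Search again with +26.016 Da as a variable modification on N-termini and lysines. Then split a fresh digest between triethylamine and a non-amine base at the same pH. A real substitution won't depend on the base. A shift found only with triethylamine implicates the reagent, while an adduct in both points to another aldehyde source.

If you need triethylamine for solubility, combine 179 μmol with 12 μmol n-propylamine and water to about 40 μL, and let it stand for 20 minutes at room temperature before adding 2 nmol peptide. This clears the adduct from angiotensin II, but check that it suffices for your digest. Keep the unmodified identifications, and report only variants that persist without triethylamine and have fragments pinpointing the substituted residue.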